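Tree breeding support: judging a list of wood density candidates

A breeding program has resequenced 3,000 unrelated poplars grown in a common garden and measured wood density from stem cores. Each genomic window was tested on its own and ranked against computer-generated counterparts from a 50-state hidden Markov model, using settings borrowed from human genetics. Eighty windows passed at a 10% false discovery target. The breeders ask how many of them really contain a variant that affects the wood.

Each tree inherits stretches of ancestral chromosomes, so neutral variants travel with causal ones and show association when tested alone. The generated counterparts, or knockoffs, must mimic those correlations. If they fall short, neutral windows win too often. This is the suspected reason that hidden Markov knockoffs with marginal p-values can breach the target, for common as well as rare alleles and even with 50 states. Do not yet promise 72 true windows. The size of any excess in poplar is uncertain and must be measured on these genotypes.

1. Treat tightly linked variants as one cluster, since their effects cannot be reliably told apart.
2. Build sequential regression knockoffs, which generally respect the target better with this scoring. Taking variants in order, regress dosage on nearby correlated variants outside the cluster and on their knockoffs made so far. Add randomly reordered residuals to the predictions. Generate M = 5 sets jointly.
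3. Give real and knockoff windows the same test and record −log10(p). Include ancestry principal components, because geographic origin can still confound the scan.
4. Record which version of each window scores highest and its margin over the median of the rest.
5. With R real and K knockoff winners at margins of t or more, choose the smallest t meeting (1 + K)/(M × max(1, R)) ≤ 0.10. Those real winners form the new list.
6. Inspect variant pairs from separate clusters. Their correlation should persist when a knockoff replaces either member.
7. Make the decisive check on generator and score combined. Simulate hundreds of density traits with realistic effects at known sites, analyze each in full, and average the fraction of chosen windows that miss those sites. Empty lists count as zero. Vary the distance accepted as a hit. Do not substitute permuted densities, which leave nothing to leak into neighbors.

If calibration holds, tell the breeders that roughly nine in ten of the new windows should be real. If it fails, give them the simulated error rate.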